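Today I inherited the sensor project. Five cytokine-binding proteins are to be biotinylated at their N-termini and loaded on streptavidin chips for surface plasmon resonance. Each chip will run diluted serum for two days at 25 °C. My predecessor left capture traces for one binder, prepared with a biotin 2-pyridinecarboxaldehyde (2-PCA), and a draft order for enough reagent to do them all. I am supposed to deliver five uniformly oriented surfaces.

A capture trace tells me that biotin was present at loading. Streptavidin will catch it wherever it sits, so I have learned nothing about orientation. Flow will also wash away any binder whose linkage reverses. Above all, site and lifetime depend on which protein meets which reagent, so I am holding the order until I have compared candidates on all five.

First I will check that the termini are unblocked. Any binder with proline in second place cannot cyclize with a 2-PCA or triazolecarbaldehyde.

My panel will be two 2-PCAs, a triazolecarbaldehyde, and benzaldehyde with cyanoborohydride, though that last option also hits lysines. I want both 2-PCAs because a small structural change can greatly alter retention. Each small reaction gets 50 µM binder and 100 equivalents of reagent, in pH 7.5 phosphate at 37 °C for 23 hours.

I will need mass spectrometer time on either side of a 24-hour dialysis at 4 °C. My yield is the one-label intensity over all intensities, unmodified included, with multiple labels in their own column. I will also watch for 2-PCA products 18 Da above the dehydrated mass.

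If extra labels survive, I cannot trust the one-label population either. A 2-PCA can persist somewhere other than the terminus or a lysine, perhaps after the intended label has gone. That is poorly characterized and may not affect my binders, but any such sample gets digested and mapped by tandem mass spectrometry, or gets another reagent.

Next I will follow aliquots for up to a week at 4 °C and 25 °C, under dialysis so that relabeling cannot flatter them. I will calculate loss as 1 − (labeled fraction now / labeled fraction initially). Serum calls for a challenge with 1,000 equivalents of dipeptide too. Moving the pH between 6 and 8 is unlikely to rescue a poor pair.

Each binder gets whatever leaves the most single terminal label through the run, rechecked with biotin attached. One bulk order makes sense only if all five pass.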